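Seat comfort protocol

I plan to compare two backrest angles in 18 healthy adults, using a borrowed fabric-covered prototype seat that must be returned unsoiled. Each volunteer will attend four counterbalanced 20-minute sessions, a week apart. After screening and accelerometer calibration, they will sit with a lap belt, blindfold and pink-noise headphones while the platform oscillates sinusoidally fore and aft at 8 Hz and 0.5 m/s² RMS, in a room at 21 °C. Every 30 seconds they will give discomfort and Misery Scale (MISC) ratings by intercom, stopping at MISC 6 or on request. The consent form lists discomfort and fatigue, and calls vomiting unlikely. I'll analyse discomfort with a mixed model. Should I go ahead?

With a borrowed fabric seat, the costliest mishap would be vomiting, and blindfolded fore-and-aft motion does sound provocative. Frequency is what matters, though. Motion sickness arises mainly below about 0.5 Hz, peaking near 0.2 Hz. At 8 Hz, your acceleration corresponds to a peak displacement of roughly 0.3 mm, which volunteers will feel as vibration. The blindfold removes visual reference, but there is little slow motion to create sensory conflict. Ratings every 30 seconds and stopping at MISC 6, the onset of mild nausea, add further margin, so calling vomiting unlikely is fair.

The vibration can cause trunk and neck discomfort, particularly when transmitted through the backrest, but that is the effect you want to measure. Twenty minutes at 0.5 m/s² is roughly 0.1 m/s² as an eight-hour equivalent before weighting, well below the usual occupational action value of 0.5 m/s². A week between sessions should remove any residual fatigue.

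The accessories could have effects of their own. The lap belt changes how the pelvis couples to the seat, while the headphones and blindfold add pressure and warmth. These are present at both angles, so they are unlikely to create a false difference. Pink noise could mask the intercom, but the regular ratings would expose a communication failure almost immediately. Speaking briefly alters breathing and posture, again equally across conditions. Sweat could mark the fabric, but clothed adults resting for 20 minutes at 21 °C should pose no more risk than ordinary office sitting.

I am fairly confident that the risks of soiling the seat, harming volunteers or distorting the comparison are low. Go ahead as planned.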